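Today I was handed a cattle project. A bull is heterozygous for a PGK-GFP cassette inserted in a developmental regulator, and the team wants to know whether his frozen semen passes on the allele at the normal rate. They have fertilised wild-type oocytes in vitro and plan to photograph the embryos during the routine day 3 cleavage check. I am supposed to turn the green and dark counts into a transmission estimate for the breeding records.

A quick count could label this bull a poor transmitter when his carrier embryos simply aren't glowing yet. The green fraction is p = t × d, so it equals transmission, t, only when the detectable share of carriers, d, is near one.

PGK doesn't assure that. In mouse embryos it can become visible when its host gene turns on strongly, around eight cells at Pou5f1 but only in blastocysts at Sox2. I need the corresponding stage for this particular gene in cattle, excluding oocyte stores and trace transcription. Major genome activation in cattle comes at around 8 to 16 cells, so I can't borrow mouse dates. If the host rises in blastocysts, I'll provisionally score on day 7 or 8.

Qualitative evidence from two mouse loci is a thin basis for a bovine prediction. I'll image individually cultured embryos beside noncarriers, genotype them to measure d, and choose the earliest stage with clean separation. Normal transmission should then give about half green. If I see fewer, I'll genotype the dark embryos before writing anything in his record.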